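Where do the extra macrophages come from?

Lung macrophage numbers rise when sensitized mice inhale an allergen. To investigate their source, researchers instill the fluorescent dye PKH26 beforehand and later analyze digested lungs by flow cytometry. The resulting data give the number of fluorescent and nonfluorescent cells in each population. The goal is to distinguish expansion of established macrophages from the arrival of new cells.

The customary validation examines freshly labeled and endpoint lungs, but it misses dye that dendritic cells acquire transiently in between. Saline animals, monocytes and granulocytes may all look reassuring.

Instead, sample allergen-exposed mice a day after challenges start and again near their end, alongside saline and dye-free controls. Distinguish dendritic cells by low CD68 before assessing fluorescence. Evidence on uptake is sparse, so measure their labeled count and fraction. If they carry dye, tighten macrophage gates and avoid equating label with residency. Dye in the interstitial macrophage gate is compatible with successful instillation and needs its own baseline.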